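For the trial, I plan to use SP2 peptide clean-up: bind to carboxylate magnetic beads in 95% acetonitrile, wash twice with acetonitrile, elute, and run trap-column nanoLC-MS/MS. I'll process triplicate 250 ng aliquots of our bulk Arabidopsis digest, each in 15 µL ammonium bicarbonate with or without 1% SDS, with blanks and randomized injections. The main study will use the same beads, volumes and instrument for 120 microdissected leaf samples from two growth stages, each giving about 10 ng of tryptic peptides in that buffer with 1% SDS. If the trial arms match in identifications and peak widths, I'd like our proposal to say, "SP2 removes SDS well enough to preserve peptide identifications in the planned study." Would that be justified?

The proposed sentence requires the trial to reproduce both the detergent challenge of the main study and the sensitivity of its samples to that challenge.

The first is established. Each sample contains 15 µL of 1% SDS, or 150 µg, and the beads, volumes and instrument are unchanged, so similar amounts of detergent should survive clean-up. A reversed-phase trap cannot be relied on to remove that residue, but comparing peak widths tests its chromatographic effect. Blanks and randomized injections reasonably address peptide carryover and drift. Bulk digest will differ in composition from microdissected tissue, although both present the beads with complex mixtures of Arabidopsis tryptic peptides.

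The second is only assumed. The trial uses 250 ng of peptide and the study about 10 ng, so the starting mass ratio of SDS to peptide rises from 600:1 to 15,000:1. Any residue will accompany roughly one twenty-fifth as much analyte. Would matching identifications at the higher load nevertheless show that the residue is harmless? They would not, because identification counts can be insensitive to signal loss when material is plentiful. At 250 ng, many peptides could lose half their intensity and still yield identifiable spectra. At 10 ng, many more will lie near the detection limit, where the same suppression could remove them. Peak widths would not settle this, since ionization can be suppressed without peaks broadening.

Recovery raises a related risk. If SDS interferes with binding to the beads, a loss that barely registers at 250 ng could matter at 10 ng, particularly alongside adsorption to tubes and tips. Injecting a small fraction of the cleaned 250 ng sample would not test this, and would also reduce the injected SDS. SP2 may well work at the lower input, but the present trial could pass even if it does not.

The sentence would therefore not be justified by the trial as designed. I recommend running the same triplicate comparison with 10 ng of bulk digest in each 15 µL aliquot before clean-up, injecting the same fraction as planned for the study. If the arms then match in peak widths and identifications, at a depth useful for comparing growth stages, the proposal can make the claim.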